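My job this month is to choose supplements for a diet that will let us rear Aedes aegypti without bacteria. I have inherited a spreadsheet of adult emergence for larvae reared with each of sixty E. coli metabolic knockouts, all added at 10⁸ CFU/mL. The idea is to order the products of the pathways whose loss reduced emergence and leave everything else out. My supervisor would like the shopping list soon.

Leaving things out means trusting the negatives, and I can't yet. At that density the inoculum is probably a meal in itself, stocked from rich medium. A knockout that would cost a third or more of the adults can look perfectly healthy. Rechecking only the existing hits would never recover it.

So the list waits for a rescreen of all sixty. I'll confirm that wild type reliably gives adults from 10³ CFU/mL, raising the dose only if necessary. For 30 mL, I need 300 µL of washed cells at 10⁵ CFU/mL, checked by plating. Food stays constant, with axenic wells and a 10⁸ rescue arm alongside.

I'll plate water over time and washed larvae, fourth instars included. Pathways make the shortlist when emergence falls despite normal counts and complementation restores it. Sparse growers get intermediate doses, and strains that cannot multiply in the water get marked untestable this way.

Evidence for masking is limited to one pathway, so my list may or may not grow. Each supplement will still need its own feeding test.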